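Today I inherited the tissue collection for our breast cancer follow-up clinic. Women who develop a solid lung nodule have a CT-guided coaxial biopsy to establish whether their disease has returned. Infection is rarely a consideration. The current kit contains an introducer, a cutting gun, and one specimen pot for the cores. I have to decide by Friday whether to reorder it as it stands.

I want a 10 mL syringe and another formalin pot in there. After coring, the operator should aspirate through the introducer before removing it and fix that material for a paraffin cell block, even when the cores look fine. Although less sensitive, the block catches some tumors that cores pass by, so I will count malignancy in either. Misses might drop by around half, though the evidence is slim and not specific to recurrence. I will check by tallying block-only diagnoses among our confirmed cancers.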